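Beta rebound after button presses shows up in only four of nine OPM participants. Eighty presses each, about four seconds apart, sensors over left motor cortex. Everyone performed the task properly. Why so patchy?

My best bet is that the rebound is contaminating your baseline. It peaks around 0.5 to 1 s after movement but can take several seconds to fade, so with presses four seconds apart, weaker rebounds get subtracted away. People also differ considerably in rebound strength. I'd check these in order:

1. Plot each person's 13 to 30 Hz power without baseline correction. A bump still decaying through your baseline window implicates the timing. Use a rest period as the baseline if you have one.
2. Inspect individual time-frequency plots, since a fixed band or window can miss someone's peak. Compute power per trial before averaging, because the rebound isn't phase-locked.
3. Look for beta suppression around the press. If that's missing too, suspect placement or noise. Radial sensors see little directly above a source, so cover both sides of the hand area, close to the scalp.
4. Compare beta-band noise between participants and against an empty-room recording, then reject noisy channels and trials with muscle bursts.

Next time, space presses 8 to 10 s apart, ask for a brisk press and release, and record two minutes of rest. Try that on two of your non-responders first. If they show clear suppression but still little rebound, it's probably real individual variation, and suppression may be your more dependable measure.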